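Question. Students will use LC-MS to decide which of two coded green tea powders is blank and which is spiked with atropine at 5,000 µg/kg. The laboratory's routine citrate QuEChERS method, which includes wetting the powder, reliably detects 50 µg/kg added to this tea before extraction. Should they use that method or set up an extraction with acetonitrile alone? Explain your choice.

Model answer. The routine method throws away one of two liquid phases, and any analyte dissolved in it goes unmeasured. Atropine is almost entirely charged at citrate pH, and wetting tea markedly weakens its signal, probably by holding it in the water. That is why trace analysis should begin with acetonitrile alone and about 30 minutes of shaking.

To change this exercise's answer, though, the loss would have to make the spiked powder look blank. The stated sensitivity applies to atropine carried through the entire wet procedure, so it already includes that loss, and the spike is a hundred times higher. No concentration is being reported.

The students should use the routine method, water included, and identify the powder that gives the atropine peak.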